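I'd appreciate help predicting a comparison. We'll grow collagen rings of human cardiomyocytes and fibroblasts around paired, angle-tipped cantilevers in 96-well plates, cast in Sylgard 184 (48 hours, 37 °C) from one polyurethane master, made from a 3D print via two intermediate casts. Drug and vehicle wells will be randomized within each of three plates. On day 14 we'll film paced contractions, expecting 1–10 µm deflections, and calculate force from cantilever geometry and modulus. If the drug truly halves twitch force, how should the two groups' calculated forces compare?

Beam theory assumes a linearly elastic material of known shape and modulus, bending only slightly. Sylgard should behave elastically at 1–10 µm deflections on posts hundreds of micrometres long, but its modulus and your final dimensions are less certain. Curing at 37 °C generally gives softer silicone than hot curing, and successive casts can alter dimensions. Since stiffness scales with thickness cubed, a 10% thickness error gives roughly a 30% force error.

To distort your comparison, though, that error would have to differ between drug and vehicle wells. You use one master and randomize within plates, so shared errors cancel and local variations become scatter. Any continued curing affects both groups alike.

The calculation also assumes a known loading height. Rings sitting at different heights would deflect the posts differently, but the angled tips help keep them in place, and a systematic shift with treatment is unlikely.

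You should find that the drug group's calculated twitch force is about half the vehicle group's, compared within plates and with tracking that resolves submicrometre movement. Absolute forces could be off by tens of percent or more, so calibrate some posts directly if you need those values.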